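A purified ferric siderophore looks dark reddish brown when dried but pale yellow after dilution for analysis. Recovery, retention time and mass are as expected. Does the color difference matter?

No, that color change is normal. A dried film packs the complex into a tiny space, so it absorbs most of the blue and green light and looks reddish brown. In dilute solution, the same broad absorption band removes only a little blue light, leaving pale yellow. At low micromolar concentrations it may look completely colorless.

With recovery, retention time and mass all as expected, you have good evidence that the complex is intact, so go ahead with the analysis.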